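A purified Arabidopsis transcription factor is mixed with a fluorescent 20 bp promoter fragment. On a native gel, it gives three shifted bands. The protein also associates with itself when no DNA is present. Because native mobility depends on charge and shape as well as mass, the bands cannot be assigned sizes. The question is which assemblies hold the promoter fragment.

SDS gels report size but dissociate subunits, so first link them with mild glutaraldehyde. Duplex DNA reacts poorly with glutaraldehyde, which suggests that SDS would release it. Yet fixed p53 keeps short duplexes through cold SDS-PAGE. For any protein behaving likewise:

Band mass ≈ subunit count × subunit mass + duplex count × 12 kDa.

Position therefore identifies the oligomer, while fluorescence reveals its DNA. Bind, fix for 20 minutes, run unheated at 4°C, scan, then overlay a protein stain. The evidence covers only human and mouse p53, so first compare fixed, unfixed and probe-only lanes.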